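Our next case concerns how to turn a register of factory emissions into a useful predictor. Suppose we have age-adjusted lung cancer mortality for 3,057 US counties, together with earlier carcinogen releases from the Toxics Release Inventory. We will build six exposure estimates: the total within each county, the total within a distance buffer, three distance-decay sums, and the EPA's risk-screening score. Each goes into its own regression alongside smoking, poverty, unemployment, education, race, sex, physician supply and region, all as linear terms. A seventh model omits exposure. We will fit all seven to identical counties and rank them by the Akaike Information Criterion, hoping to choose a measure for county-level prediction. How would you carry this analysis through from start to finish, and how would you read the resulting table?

Picture a molecule leaving a stack. It can cross a county line within an hour or so, diluting and reacting before anyone inhales it, and any resulting death comes many years later. That makes earlier releases and distance weighting sensible, although every score remains a proxy for dose. A score might win partly by tracking industrial history, but that is acceptable for your goal of prediction.

I would also consider whether straight lines miss curved relationships. All seven models share the same covariates, so their misfit is largely shared too. To reverse a clear ranking, curvature would have to favour one of these related scores substantially over another. Nothing here suggests that, and partial residual plots will show whether a close contest needs another look.

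Go ahead by fixing the release window, buffer and decay parameters, building the six scores, and transforming them consistently, usually with a log that accommodates zeros. Fit all seven models with the same outcome and likelihood, then plot and map residuals. Tabulate AIC, its difference from the minimum, the standardized exposure coefficient and adjusted R². The lowest AIC marks your preferred predictor. Models within about 2 units are effectively tied, those 4–7 behind have less support, and those over 10 behind have little, though spatially correlated residuals make these margins optimistic. The seventh model tells you whether exposure adds anything, and error in held-out states tells you how much. Choose the winner, or the simplest measure among ties.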